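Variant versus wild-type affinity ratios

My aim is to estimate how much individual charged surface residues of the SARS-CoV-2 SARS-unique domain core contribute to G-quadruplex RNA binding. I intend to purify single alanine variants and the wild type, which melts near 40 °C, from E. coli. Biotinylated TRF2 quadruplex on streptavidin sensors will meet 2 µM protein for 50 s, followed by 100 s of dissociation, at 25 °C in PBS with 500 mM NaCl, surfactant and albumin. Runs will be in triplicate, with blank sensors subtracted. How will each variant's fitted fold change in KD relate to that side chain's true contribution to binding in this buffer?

Consider what a variant molecule goes through. It leaves cold storage, is diluted into salty buffer with albumin and surfactant, and waits in the plate at 25 °C before meeting RNA for under a minute. With wild type melting near 40 °C, could an alanine substitution leave it unfolded by then?

With a typical unfolding enthalpy, I would roughly estimate that wild type is 98% folded or more at 25 °C. Losing five degrees of melting temperature would still leave over 90% folded, shifting apparent KD by about a tenth at most. A spurious twofold change needs half the protein inactive, meaning a melting point near 25 °C or heavy aggregation during the wait. Removing one exposed charge usually costs only a few degrees, and high salt screens many surface interactions. Albumin and surfactant also limit losses to the plastic. A residue in a structural salt bridge could be an exception, which a quick melt of any strikingly weak variant would reveal.

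The protein should therefore reach the sensor folded, and each fitted fold change should approximate that side chain's contribution relative to alanine, with ΔΔG = RT ln(KD variant/KD wild type). Tenfold corresponds to about 1.4 kcal/mol. Electrostatic contributions may be modest at 500 mM NaCl, but those are their true values in this buffer.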